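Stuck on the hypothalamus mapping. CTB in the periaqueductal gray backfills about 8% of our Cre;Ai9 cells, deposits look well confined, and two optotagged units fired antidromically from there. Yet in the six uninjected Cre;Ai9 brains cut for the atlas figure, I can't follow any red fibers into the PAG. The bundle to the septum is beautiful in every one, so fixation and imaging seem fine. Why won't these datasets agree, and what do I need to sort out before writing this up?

The datasets are probably compatible, because a reporter like Ai9 can label one pathway clearly and miss another entirely. The PAG projection could consist of fine, scattered axons that are hard to follow by native fluorescence, especially among other Ai9-labeled processes. The septal bundle shows that you can see bundled axons, but says little about your sensitivity to isolated ones, and all six brains share that limitation. Confined CTB deposits and antidromic spikes together outweigh that negative.

The quickest check is to stain spare PAG sections with anti-RFP and take high-magnification confocal stacks where the CTB deposits sat. Sagittal sections help with following the descending periventricular route. Any fibers could come from Cre cells elsewhere, though, so this won't establish their origin.

For that, inject a strongly expressing Cre-dependent AAV with a green membrane-bound or synaptophysin label into one side of the hypothalamus, wait three to four weeks, and amplify the signal. Cover the population well, since a negative from a small injection says little. Search serial sections through PAG itself, as branches can be visible without a traceable tract. This also addresses whether the backfilled cells still express Cre, since Ai9 records developmental expression too. If your optotagging used a virus in adults, you already have some evidence that they do.

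Before writing, confirm CTB colocalization in stacks, report the percentage per animal, and check that both units passed collision tests, since fixed latency alone is weaker evidence. If those hold, you can report that a subset projects to PAG, noting that native fluorescence didn't resolve the axons, which doesn't show that the projection is minor. Claiming terminals there needs the bouton labeling, because stimulation and sometimes CTB can involve passing fibers.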